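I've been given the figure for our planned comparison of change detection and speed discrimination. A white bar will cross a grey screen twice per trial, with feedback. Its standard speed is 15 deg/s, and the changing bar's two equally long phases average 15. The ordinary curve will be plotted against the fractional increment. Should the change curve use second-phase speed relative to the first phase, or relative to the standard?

The reference sits in the middle of the change. Anything arranged that way can be recognised from just one of its ends, so measuring from end to end exaggerates the difference that a correct answer requires.

A bar going from 12 to 18 finishes only 20% faster than the standard, but 50% faster than it began. The first axis would push the change curve rightwards and suggest a deficit in an equally sensitive viewer. The full step alone inflates the threshold about 1.4 to 2 times, depending on strategy, and the low denominator adds to it.

I'll plot (second-phase speed − 15)/15, since that between-interval difference is what the ordinary curve also shows. I'll mark both thresholds at 75% correct, give their within-observer ratio with a confidence interval, and put the full step in a labelled supplementary panel.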